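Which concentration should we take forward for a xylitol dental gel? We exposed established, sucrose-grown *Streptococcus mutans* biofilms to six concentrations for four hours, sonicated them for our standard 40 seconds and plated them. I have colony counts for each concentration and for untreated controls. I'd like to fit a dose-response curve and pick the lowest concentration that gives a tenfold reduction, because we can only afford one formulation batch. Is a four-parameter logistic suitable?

It may be, but check what you plated before ordering that batch. Xylitol can make these biofilms resist sonication within four hours, probably through a stress-induced lectin that links cells to the matrix. If your 40 seconds was established on untreated material, treated samples may still contain large clusters, each counted as one survivor. Your curve could then point to a dose that kills very little. The size of this error hasn't been established, and it may vary with dose, so refitting won't remove it.

Grow fresh biofilms across your concentration range, including zero, and sonicate them cold for 4, 8, 12 or 16 ten-second pulses. Photograph three or more fields from each in transmitted light. Score the share of cell area lying in objects larger than two cells.

Adopt the shortest setting that disperses the most resistant dose group, and use it at every dose. Verify that clustering is comparably low throughout and that the added pulses don't kill control cells. Then repeat the plating, fit your curve and choose the concentration from those counts.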